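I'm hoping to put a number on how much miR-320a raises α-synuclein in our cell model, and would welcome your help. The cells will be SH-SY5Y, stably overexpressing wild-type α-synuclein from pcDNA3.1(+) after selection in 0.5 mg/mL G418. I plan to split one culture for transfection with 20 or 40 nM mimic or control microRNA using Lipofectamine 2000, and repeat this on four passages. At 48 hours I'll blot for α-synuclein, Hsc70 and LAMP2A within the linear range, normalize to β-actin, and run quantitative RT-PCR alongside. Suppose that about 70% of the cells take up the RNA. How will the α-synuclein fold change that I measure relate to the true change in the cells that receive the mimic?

Overexpressing α-synuclein could shift baseline Hsc70 or LAMP2A, but mimic and control cells come from the same culture and share that baseline, so it won't bias the comparison within your model.

The lysate does, however, pool the 70% of cells that received RNA with the 30% that didn't. Assuming that both start with similar α-synuclein levels and contribute similar protein per cell, the measured fold change is 0.7 × F + 0.3, where F is the change in recipients. A true doubling would therefore read as 1.7-fold.

Your blot will capture about 70% of the true increase above control. To estimate the fold change in recipient cells, use (measured − 0.3) ÷ 0.7.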